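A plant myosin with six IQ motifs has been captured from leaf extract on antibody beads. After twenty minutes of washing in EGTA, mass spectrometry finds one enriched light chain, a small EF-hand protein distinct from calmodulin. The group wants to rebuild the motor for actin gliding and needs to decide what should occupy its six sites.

Start with a site whose initial occupancy is f0. Washing removes free protein, so with negligible rebinding, occupancy after time t is f0 exp(−kt), where k is the dissociation rate constant. A chain that stays for hours survives twenty minutes, whereas one that stays for a minute effectively vanishes. Thus one tight site can dominate the spectrum even if calmodulin originally filled the other five.

There are two ways to expose such a loss. First, try changing k by running pulldowns in 1 mM calcium beside 1 mM EGTA, with IQ-deleted controls. Calcium can strengthen or weaken retention, so test calmodulin either way.

Second, restore rebinding. Coexpress both chains, then add 0–10 µM calmodulin to EGTA gliding assays. Saturable refilling motivates v = v0 + (vmax − v0)C/(EC50 + C), with added concentration C, baseline v0, plateau vmax and midpoint EC50. Rescue suggests vacancies, without proving native composition.

Mass action also lets excess tight binder compete for those vacancies. Titrate it alone and with calmodulin. If it slows the rescued motor, supply it only by coexpression and keep calmodulin saturating.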